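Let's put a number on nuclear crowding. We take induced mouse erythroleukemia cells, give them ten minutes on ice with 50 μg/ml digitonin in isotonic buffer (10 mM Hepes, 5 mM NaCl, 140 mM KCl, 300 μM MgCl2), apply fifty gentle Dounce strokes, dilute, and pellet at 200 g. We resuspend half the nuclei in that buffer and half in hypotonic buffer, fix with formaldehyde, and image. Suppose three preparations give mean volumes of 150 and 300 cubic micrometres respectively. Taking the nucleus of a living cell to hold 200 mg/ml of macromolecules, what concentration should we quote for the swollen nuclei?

The 200 mg/ml describes nuclei inside cells, whereas we measured isolated ones, which may have lost protein along the way. Digitonin at this dose attacks the cholesterol-rich plasma membrane and largely spares the nuclear envelope, but the pores remain open. Free proteins below roughly 40 kDa can leave within minutes, and larger ones leave more slowly.

We therefore ask how much of the mass is free to go. At 200 mg/ml, a nucleus of 150 cubic micrometres holds 30 pg. Mouse DNA contributes roughly 6 to 12 pg, depending on cell cycle stage, and histones add about as much again. Even at the low end, chromatin accounts for some 40% of the total. Much of the remainder is in ribonucleoproteins, nucleoli, the lamina and other large or bound complexes, which should mostly stay through a brief, cold isolation without strong detergent or high salt.

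If we allow, as a rough estimate, a loss of 10 to 25%, the swollen nuclei would hold 75 to 90 mg/ml instead of 100. That shift is within the uncertainty of our round starting figure. Both halves also come from the same isolation, so losses before the split do not affect their ratio.

We can thus use the simple dilution, 200 × 150/300, and quote roughly 100 mg/ml for the swollen nuclei, about half the isotonic concentration.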